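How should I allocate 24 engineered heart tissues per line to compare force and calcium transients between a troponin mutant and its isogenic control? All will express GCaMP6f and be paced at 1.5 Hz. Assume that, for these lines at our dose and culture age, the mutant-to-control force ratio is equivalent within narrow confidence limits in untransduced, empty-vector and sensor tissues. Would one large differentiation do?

Unequal beating rates would be the usual worry, but pacing removes it. More interesting is that everything you measure contains the probe, since a measuring aid can shift the very baseline it reports. Recording pipettes can hide connections between hippocampal neurons, possibly by spilling nucleotides that quiet synapses.

To bias your force comparison, the sensor would have to affect the genotypes disproportionately. It does so in phospholamban p.Arg14del tissue, strengthening mutants, probably by buffering calcium, and slightly weakening controls. Your equivalent ratios exclude meaningful distortion of that kind under the conditions you'll use.

Go ahead with GCaMP6f in every tissue, and spend your replicates on independent differentiations, since one batch can't reveal variation between batches. Four batches of six tissues per line would be sensible. Run the lines side by side, and include batch in the analysis.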